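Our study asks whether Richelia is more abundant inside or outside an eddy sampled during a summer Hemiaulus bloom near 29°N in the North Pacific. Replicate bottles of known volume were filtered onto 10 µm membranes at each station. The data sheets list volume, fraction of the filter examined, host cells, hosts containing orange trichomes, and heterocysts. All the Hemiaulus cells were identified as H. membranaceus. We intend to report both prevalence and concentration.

**Choice of measurement.** Host identity determines whether these filter counts can be used. In H. hauckii blooms in this region, Richelia can emit only red light and disappear against the membrane, so its prevalence has to come from living cells crushed on glass. Our host is H. membranaceus, whose symbionts appear orange on filters. We will therefore analyse the counts as recorded, with no correction.

**Calculations.** For each bottle, the effective volume will be the litres filtered multiplied by the fraction of the filter examined. We will divide host and heterocyst counts by this volume to obtain concentrations. Prevalence will be the number of hosts containing a trichome divided by the number scored.

**Comparison.** We will average bottles within stations, then estimate the difference between stations inside and outside the eddy. Its confidence interval will rest on variation among stations, since cells in a chain and bottles from one cast are not independent.

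**Scope.** Conclusions will concern the abundance of this association. Nitrogen fixation rates would require their own measurements.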